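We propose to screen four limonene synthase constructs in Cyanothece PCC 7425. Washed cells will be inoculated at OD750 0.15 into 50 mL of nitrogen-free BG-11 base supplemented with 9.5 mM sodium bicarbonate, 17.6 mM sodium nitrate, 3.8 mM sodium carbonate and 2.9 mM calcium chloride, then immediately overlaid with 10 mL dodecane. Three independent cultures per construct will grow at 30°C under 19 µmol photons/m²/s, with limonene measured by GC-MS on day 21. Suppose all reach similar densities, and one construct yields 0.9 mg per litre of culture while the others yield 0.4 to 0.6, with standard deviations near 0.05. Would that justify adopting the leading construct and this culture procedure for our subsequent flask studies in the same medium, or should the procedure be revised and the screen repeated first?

The gap between 0.9 and the best rival at 0.6 mg per litre is large. With standard deviations of 0.05 and three cultures each, the standard error of that difference is about 0.04, so I am looking at roughly seven standard errors. Picking the best of four cannot plausibly explain that.

What the instrument sees, though, is limonene that has accumulated in dodecane. Could something else supply that peak? A solvent impurity or a native metabolite would appear across all constructs, and retention time and mass spectrum distinguish limonene well from alkanes. Evaporation or incomplete capture could hide product, but the molecule and overlay are the same in every flask, so those losses should scale the titres together. Adding the overlay immediately also means early production is captured.

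I wonder next whether the procedure rewards stress tolerance instead of production. The nitrogen-free base does not starve the cells, because 17.6 mM nitrate restores the usual BG-11 level. Dodecane could stress a dilute inoculum, and the light is dim, but every construct faces both, and nothing described points to failed growth. Brighter light or a later overlay might raise yields, which is no evidence that this ranking is wrong for these conditions.

The density reading gives me more pause. Calcium at 2.9 mM with this much carbonate and bicarbonate could precipitate calcium carbonate, and mineral particles scatter at 750 nm just as cells do. Similar optical densities might therefore conceal some difference in biomass. That would matter if I were claiming higher output per cell, but the result is expressed per litre, and chalk cannot produce a limonene peak. Any precipitation would also be part of the medium in the later studies, so the screen has already tested the constructs under the conditions in which they will be used. Likewise, a single day 21 sample cannot give me production rates, but it directly measures the harvest from this procedure.

I am confident that these results would justify the choice for flask work in the same medium. I would adopt the leading construct and the procedure without repeating the screen.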